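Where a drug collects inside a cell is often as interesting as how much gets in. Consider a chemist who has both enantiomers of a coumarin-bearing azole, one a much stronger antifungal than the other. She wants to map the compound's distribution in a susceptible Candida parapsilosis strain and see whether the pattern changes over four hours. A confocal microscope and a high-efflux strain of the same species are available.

Most people would starve the cells in PBS to silence their pumps, as for rhodamine 6G, and add the stronger enantiomer. Both choices can mislead. In C. albicans, this kind of probe gives visible labeling in rich medium, while buffer can yield none even when glucose supplies energy.

That behavior is not established for C. parapsilosis, so begin by comparing the two strains in YPAD, plain PBS, and PBS containing 2% glucose. Prepare the growing cells by diluting overnight cultures 1:50 into YPAD and shaking for two hours at 30 °C. Expose all samples to 1 µM probe for two hours, then rinse and mount in PBS. Continue with the medium and lowest dose that clearly label the susceptible strain alone.

Next, image both enantiomers at intervals, plotting background-subtracted cell intensity. If the stronger one climbs steeply while the weaker levels off, suspect that the drug is damaging membranes and letting more of itself in, although the curves alone cannot prove this. Prefer the weaker enantiomer for maps made beyond two hours, since it is less likely to disturb the cells being mapped.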